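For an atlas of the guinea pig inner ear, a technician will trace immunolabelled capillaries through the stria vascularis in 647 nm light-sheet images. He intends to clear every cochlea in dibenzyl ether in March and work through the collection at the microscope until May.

Question 1: What could spoil the May images?

Answer: Even with durable dye, capillaries could disappear into background. More than one to two weeks in this solvent can make the stria outshine real labelling at 647 and especially 790 nm.

Question 2: What should he change?

Answer: He should clear only what he can image that week, or substitute ethyl cinnamate for waits of several weeks. All incubations should proceed without rocking to prevent tearing.

Question 3: Is that deadline established for guinea pigs?

Answer: No, it comes from mice. He should follow strial brightness over time in specimens prepared without primary antibody.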